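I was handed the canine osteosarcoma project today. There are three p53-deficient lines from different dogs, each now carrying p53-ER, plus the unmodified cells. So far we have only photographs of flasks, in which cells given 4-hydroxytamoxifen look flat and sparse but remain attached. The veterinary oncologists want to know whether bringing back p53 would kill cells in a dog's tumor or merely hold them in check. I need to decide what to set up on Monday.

I can't trust survival in flasks, because plastic can conceal p53-driven apoptosis. I'll make Matrigel-embedded colonies my main experiment, with monolayers beside them. After 48 hours of growth and 72 hours of drug or vehicle, I'll stain intact gels with calcein AM and ethidium homodimer, calculate dead / (live + dead), and stain parallel gels for cleaved caspase-3. Both must rise over vehicle, and not in unmodified cells, before I report apoptosis. The precedent is mouse lung cancer, and findings elsewhere conflict, so my paired formats will test whether it applies here.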